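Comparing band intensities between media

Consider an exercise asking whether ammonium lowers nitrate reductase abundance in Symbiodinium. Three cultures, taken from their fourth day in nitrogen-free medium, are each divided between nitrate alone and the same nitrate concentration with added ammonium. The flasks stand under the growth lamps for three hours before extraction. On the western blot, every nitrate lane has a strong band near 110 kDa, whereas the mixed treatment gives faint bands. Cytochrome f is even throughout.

The informative detail is that these cells met nitrate after four days without nitrogen and were harvested after three hours of light. Faint bands are hard to interpret in Symbiodiniaceae maintained continuously on nitrate, which can grow well with barely detectable enzyme. Here the cells were freshly induced, as the strong nitrate lanes confirm, so the ordinary comparison is valid. Subtract background, divide each nitrate reductase band by its cytochrome f band, and compare treatments within each parent culture. Consistently lower ratios in the mixture mean that ammonium reduced accumulation of the protein.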